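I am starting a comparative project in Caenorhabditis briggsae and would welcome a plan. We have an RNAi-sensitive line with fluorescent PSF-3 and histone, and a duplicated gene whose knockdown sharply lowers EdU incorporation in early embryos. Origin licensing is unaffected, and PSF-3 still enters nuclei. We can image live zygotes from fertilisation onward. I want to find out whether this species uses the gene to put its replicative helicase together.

Most people would first block helicase unloading with npl-4 RNAi and look for loss of PSF-3 from mitotic chromosomes. That cannot settle your question, because in C. elegans losing an activator can produce the same picture.

Look at initiation instead, after checking that the approach transfers. It requires replication to begin on chromosomes still condensed from meiosis, which I would not assume in your species. Test for early EdU incorporation and for delayed decondensation after cdc-45 RNAi.

If both hold, deplete your gene with NPL-4 left intact. Image the pronucleus next to the polar body from the end of meiosis II until its chromosomes disperse. Measure that interval and the enrichment of PSF-3 over nucleoplasm. Calibrate against untreated embryos, cdc-45 RNAi and, if obtainable, an mcm-10 deletion to slow activation.

Chromosomes that stay compact without PSF-3 support your assembly hypothesis. Chromosomes that stay compact and hold PSF-3 point to a helicase that forms but cannot start unwinding, which you should confirm by detecting CDC-45 there. Normal timing is inconclusive, particularly since the other gene copy may compensate.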